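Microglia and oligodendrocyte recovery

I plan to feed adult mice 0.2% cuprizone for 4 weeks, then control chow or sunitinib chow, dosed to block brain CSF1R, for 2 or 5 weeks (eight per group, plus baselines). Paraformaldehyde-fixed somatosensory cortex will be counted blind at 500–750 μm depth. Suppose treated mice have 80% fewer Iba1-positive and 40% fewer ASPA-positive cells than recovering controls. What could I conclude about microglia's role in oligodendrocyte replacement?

I picture an oligodendrocyte precursor in this cortex as cuprizone is withdrawn. It needs to survive, divide, replace neighbours that have differentiated, and eventually mature into an ASPA-positive cell. Much of its survival and proliferation signalling comes through PDGFRα. With each meal, sunitinib now reaches both this cell and the microglia beside it.

That worries me because sunitinib is a multikinase inhibitor, with PDGF receptors among its principal targets, alongside VEGF receptors and KIT. For my precursor to escape, the drug would need to block CSF1R at concentrations well below those affecting PDGFRα, and it has no such useful window. Brain exposure sufficient to remove 80% of microglia should therefore substantially inhibit the precursor's own receptor. Two to five weeks of reduced division and survival, just when demand is highest, could plausibly produce the entire 40% deficit even if microglia contributed nothing.

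I also wonder whether surviving cells might simply express less ASPA or mature late. That could contribute at two weeks, but is less persuasive if the deficit persists at five, and a second marker such as CC1 would check it. It would not resolve the drug's two routes of action, and neither would the baselines.

I would conclude that sunitinib reduces Iba1-positive cells and impairs recovery of mature oligodendrocytes, but I could not attribute the second effect to the first. Direct precursor inhibition is likely to contribute. I would repeat the depletion with a more selective CSF1R inhibitor such as PLX5622, ideally supported by a genetic approach, and count Olig2-positive, NG2-positive precursors with EdU labelling, including drug-treated mice that never received cuprizone. A deficit reproduced by selective depletion, with precursors spared in those uninjured mice, would support a role for microglia in replacement.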